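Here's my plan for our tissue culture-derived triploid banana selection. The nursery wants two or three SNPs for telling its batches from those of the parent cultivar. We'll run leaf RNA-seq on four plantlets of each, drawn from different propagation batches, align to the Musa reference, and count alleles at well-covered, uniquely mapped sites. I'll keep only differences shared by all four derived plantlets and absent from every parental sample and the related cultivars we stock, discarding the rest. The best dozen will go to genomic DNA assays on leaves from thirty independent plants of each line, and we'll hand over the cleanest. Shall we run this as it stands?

What is the ordinary expectation? A tissue culture selection should be nearly identical to its parent, with a few somatic mutations that can serve as markers. RNA-seq surveys only expressed sequence, so candidates may be scarce. That could leave you with fewer than a dozen, but it would be obvious early and would not mislead the nursery.

How could a convincing marker turn out false? My first thought is allele-specific expression. Culture could silence one copy, making identical genomes look different in RNA. Editing of RNA could do something similar. Would either reach the nursery? I doubt it, because the final assays use genomic DNA.

Does triploidy hide real changes? A new allele on one copy should appear in roughly a third of reads if expression is balanced. A diploid genotype caller might mishandle that. You are counting alleles at well-covered sites, which avoids the assumption. Unique mapping reduces confusion between duplicated genes, and the DNA assays give another check.

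What about chimerism? This is the most plausible route to failure. Banana shoots can carry a mutation in only some cells, and propagation can change that share or lose it. A marker from one plantlet might then vanish in another batch. But you require it in all four plantlets from different batches. You then test thirty independent plants of each line. An unstable marker would probably show up as missing or erratic calls and lose out to cleaner ones. A mutation held stably in one cell layer could still identify leaves.

Could the variant already exist in the parent stock? Four parental samples might miss it, but thirty more should expose a common one. Using two or three markers further limits the damage from a rare exception.

I am fairly confident that markers surviving these steps will do the nursery's job. Yes, go ahead as it stands.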